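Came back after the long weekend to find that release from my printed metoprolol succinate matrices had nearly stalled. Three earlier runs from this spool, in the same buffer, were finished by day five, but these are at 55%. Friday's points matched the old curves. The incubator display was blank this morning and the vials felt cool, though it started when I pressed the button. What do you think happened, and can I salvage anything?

Most likely the incubator stopped over the weekend, perhaps because a power cut left it in standby or a timer expired. Cooling slows diffusion and polymer swelling, and any shaking would have stopped too. Friday's normal points and your three good runs make the spool or buffer unlikely culprits.

Sample now, noting the time and the temperature of the liquid. Then confirm that the incubator holds its set point with a separate thermometer, and carry on with the same vials. Take extra samples about 2, 6 and 24 hours after rewarming, then daily to the plateau. If release picks up, you have your explanation. If it stays flat, check the pH, try fresh buffer and run a fresh standard, then extract one matrix to see whether the missing drug is still inside.

You can keep everything through Friday, and final recovery should still be useful because metoprolol is fairly stable in ordinary buffers. Report the later points as interrupted and leave them out of averaged profiles and kinetic fits, since shifting the time axis won't reliably correct them. Repeat the run if you need a fourth complete curve.

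Before then, check the timer and power recovery settings, and ask whether the building had an outage. A cheap temperature logger beside the vials will show exactly when any future failure happens.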